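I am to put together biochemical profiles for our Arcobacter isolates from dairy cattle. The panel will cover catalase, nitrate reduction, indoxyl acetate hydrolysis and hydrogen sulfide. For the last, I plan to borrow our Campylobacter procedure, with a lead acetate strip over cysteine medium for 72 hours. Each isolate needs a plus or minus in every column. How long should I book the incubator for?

Three days could be too short. In Campylobacter fetus subsp. venerealis, some biovar intermedius isolates leave the strip white at 72 hours, and most of those blacken it by day five. There I would confirm the subspecies by nahE and ISCfe1 PCR, reread negatives at five days, and resolve the remainder by L-cysteine transporter PCR. Those assays are meant for C. fetus, and I don't know whether Arcobacter lags too, but looking is cheap. I'll book five days, include uninoculated, positive and negative controls throughout, and record both readings.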